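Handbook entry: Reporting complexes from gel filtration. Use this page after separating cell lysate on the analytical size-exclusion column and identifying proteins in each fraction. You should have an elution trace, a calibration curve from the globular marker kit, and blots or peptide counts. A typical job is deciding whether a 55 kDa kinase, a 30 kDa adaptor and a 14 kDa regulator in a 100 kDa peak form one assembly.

Calibrate the column with your own purified complexes and with each subunit separately. Elution depends on hydrodynamic size, so matching summed masses to the marker curve can fail just as it does on native gels. A disordered regulator can pull its complex into much earlier fractions while its self-oligomers occupy the expected peak. That peak could thus contain kinase–adaptor plus unbound regulator.

1. Record every possible species, including lone subunits and their oligomers, because a fraction can hold several.
2. Inject each purified protein at several concentrations, and examine it on native and SDS gels. Multiple native species yielding one SDS band point to self-association. A single early peak could simply be an extended monomer.
3. Assemble each candidate and run it in the lysate buffer on the same column. Work cold and check the eluted composition, because weak partners can leave during the run. These profiles are your principal reference.
4. For membrane proteins, reproduce the lipid content and the detergent type and concentration, or mix the standard into lysate. Bound material changes particle size, especially for small proteins, so an unmatched standard cannot exclude anything.
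5. Assay all fractions for all components, since the real complex may lie outside your chosen peak. Compare with the single-protein profiles, and discount candidates whose standards elute elsewhere.
6. Repeat with knockout and rescue lysates. A signal that stays put without its partner probably never depended on it. Quantify expression, since overproduction can drive oligomerization.
7. Perform co-immunoprecipitations across those lines, because binding should accompany the assigned peak.
8. Show subunits touching only when elution and binding agree. Draw the others apart and identify inferences, as co-elution cannot rule out additional partners.

Findings on anomalous migration vary among labs, and no universal adjustment applies. Confirm the behavior on our column for every new set of proteins.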